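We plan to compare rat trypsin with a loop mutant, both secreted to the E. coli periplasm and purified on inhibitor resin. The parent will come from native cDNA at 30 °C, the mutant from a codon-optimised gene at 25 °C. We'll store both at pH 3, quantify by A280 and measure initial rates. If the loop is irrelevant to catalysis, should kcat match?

Self-digestion is the usual fear, but storage at pH 3 suppresses it. I'd look instead at your use of total protein to mean working enzyme. A total exaggerates any one of its contributors. Iron assays of magnetic particles extracted from bacteria can flatter a poor extraction, probably because unbroken cells add their own iron.

Your A280 would likewise include impaired trypsin, lowering apparent kcat, perhaps unequally. An irrelevant loop could look important. In enterokinase, codon usage and expression temperature shift an identical protein's kcat severalfold despite inhibitor purification, probably through misfolding. For trypsin, that is only a suspicion.

Make the mutant in the parent's gene, express both at 30 °C, and titrate active sites in independent preparations. To test the suspicion, make unmutated trypsin by both of your proposed routes and compare kcat.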